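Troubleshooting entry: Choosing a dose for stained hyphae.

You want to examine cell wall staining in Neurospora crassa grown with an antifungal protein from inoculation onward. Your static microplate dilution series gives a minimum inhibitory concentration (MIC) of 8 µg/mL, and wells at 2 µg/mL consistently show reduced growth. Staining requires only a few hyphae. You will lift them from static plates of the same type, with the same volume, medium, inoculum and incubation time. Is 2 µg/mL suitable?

Yes. Trouble can arise when a microplate dose is carried into strongly shaken flasks at inoculation. There, around a sixtieth of the MIC can prevent growth, even with richer medium and more spores. That move calls for a flask titration to well below MIC/100, or brief treatment of pregrown mycelium if you want the acute response.

Your hyphae will come from static wells matching the assay, so your dilution series has already tested the final conditions. Use 2 µg/mL, include untreated wells, and stain as usual.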